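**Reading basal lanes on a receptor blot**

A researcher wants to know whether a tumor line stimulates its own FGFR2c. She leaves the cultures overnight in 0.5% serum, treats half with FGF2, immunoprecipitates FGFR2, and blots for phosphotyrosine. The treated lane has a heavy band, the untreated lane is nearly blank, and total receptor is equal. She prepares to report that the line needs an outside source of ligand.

The blank lane may reflect how the cultures were prepared. Withdrawing serum can lower a cell's own FGF2 while sparing its response to the recombinant protein. Repeat the blot with cells kept in 10% serum, alongside cells given 0.5% for 16 hours, each with and without an FGFR inhibitor. Probe unstimulated lysates for FGF2 too. If ligand and inhibitor-sensitive phosphorylation fade together, suspect an interrupted autocrine loop, and confirm by neutralization and knockdown. Evidence is limited, and some FGF loops withstand starvation, so check ligand levels before believing a blank lane.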